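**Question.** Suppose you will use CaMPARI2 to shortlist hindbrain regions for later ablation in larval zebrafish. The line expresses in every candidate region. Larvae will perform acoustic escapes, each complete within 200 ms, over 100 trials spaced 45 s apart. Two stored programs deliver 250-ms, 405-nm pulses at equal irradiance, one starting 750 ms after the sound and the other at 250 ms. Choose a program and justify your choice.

**Model answer.** Gaps in expression could conceal a target, but this line covers all the candidates.

The programs differ in how closely capture follows a transient event. Closer is not necessarily better, because the end of an event need not coincide with the peak of its trace. Each process linking the two can add delay.

Here the trace is convertible CaMPARI2, and the delay probably comes from rising calcium and the protein's slow transition. Illuminating too soon would understate participation, so regions worth ablating might never reach the shortlist.

The 750-ms program is the better starting choice. Empirically, onsets around 500-750 ms can give greater enrichment and closer agreement between fish than 250 ms, even though the movement has long finished. Because other laboratories report mixed outcomes, the choice should be tested at 250, 500, 750 and 1,000 ms, using about ten fish each. Controls should receive identical sounds, with pulses ending at sound onset. Build the shortlist at the delay that gives strong, consistent enrichment in known auditory and reticulospinal regions selected before the test.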